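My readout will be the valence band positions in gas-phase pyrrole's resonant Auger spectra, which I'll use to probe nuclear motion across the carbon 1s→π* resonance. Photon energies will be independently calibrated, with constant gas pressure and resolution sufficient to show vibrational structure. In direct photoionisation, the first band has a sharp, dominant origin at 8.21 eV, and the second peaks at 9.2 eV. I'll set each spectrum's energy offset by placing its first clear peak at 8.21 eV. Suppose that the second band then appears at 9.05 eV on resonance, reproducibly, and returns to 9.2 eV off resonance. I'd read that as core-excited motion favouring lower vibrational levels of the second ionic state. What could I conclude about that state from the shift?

If core-excited motion favours lower vibrational levels of the second ionic state, its envelope should shift towards lower binding energy on resonance and recover off resonance. That matches the supposed result. But I'm pinning each spectrum to its first clear peak, so what I actually measure is a separation shrinking from 0.99 to 0.84 eV. Either end could have moved.

How secure is my anchor? The origin dominates the first band in direct ionisation because the neutral and ionic vibrational ground states overlap well. On resonance, intensity passes through the core-excited state, and the very motion I want to probe can redistribute it in the first band too. The origin stays at 8.21 eV, but it could fade until the first clear peak is a vibrationally excited level.

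If that peak lay at 8.36 eV, I would subtract 0.15 eV from the whole spectrum, and an unchanged second band would appear at 9.05 eV. The sign fits, and so does the size, since 0.15 eV is about 1,200 cm⁻¹, a plausible ring vibration. This error would reproduce every time and vanish off resonance as the origin regained its strength.

Do my other safeguards exclude it? Constant pressure limits drift but doesn't identify the peak. Vibrational resolution helps only if the origin remains visible and I assign it correctly. Calibrated photon energies could settle the matter, but resetting each offset discards that information.

So I can't yet conclude anything about the second state's vibrational populations. I'll rebuild the binding energy scale from the calibrated photon energies and measured kinetic energies, taking the analyser offset from bracketing off-resonance spectra. If the first clear peak then sits near 8.36 eV and the second band at 9.2 eV, the change belongs to the first state. Only a shift that survives on that scale would support lower vibrational levels in the second.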